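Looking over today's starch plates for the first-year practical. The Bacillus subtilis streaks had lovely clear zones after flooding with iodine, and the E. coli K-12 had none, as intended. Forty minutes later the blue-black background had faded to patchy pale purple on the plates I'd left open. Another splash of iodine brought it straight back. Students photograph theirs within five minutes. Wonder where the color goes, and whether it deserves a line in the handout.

The color mostly goes into the air. The blue-black comes from iodine held inside amylose helices, and that binding is reversible. On an open plate, free iodine evaporates, with some also diffusing deeper into the agar, so the complex gradually comes apart. A fresh splash bringing it straight back tells me the starch is still there and the plates are fine.

Since the students photograph within five minutes, I don't need to change the method. It's worth one line, though, so that anyone looking back at a plate later doesn't mistake a faded patch for amylase activity: "Replace the lid after staining and photograph within five minutes; the color fades as iodine evaporates, and a little more iodine will restore it."

I'll keep the lids on my demonstration plates and stain them just before showing them.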